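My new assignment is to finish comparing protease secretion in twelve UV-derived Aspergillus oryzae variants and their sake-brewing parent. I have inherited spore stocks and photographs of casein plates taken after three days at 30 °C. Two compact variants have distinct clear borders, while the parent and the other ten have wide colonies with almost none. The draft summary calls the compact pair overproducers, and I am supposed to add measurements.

A quick sign-off could mistake slow growth for high secretion. The wide colonies may be sitting on everything they cleared, and younger plates might show too little digestion to settle it. I need growth paused while existing enzyme keeps working, which means a cold hold.

I will replate about 1,000 conidia per spot on replicate, equal-depth plates with identical nitrate-free medium. After 3 days at 30 °C, I will trace and photograph the colonies, then refrigerate them at 4 °C for 7 days, wrapped against drying. On day 10, I will flood with 0.4 M trichloroacetic acid to precipitate undigested casein, then record clearing diameter H, colony diameter C and width (H − C)/2.

Beforehand, pilot plates must show enough free agar, no spreading in the cold, a halo from a known producer and opaque blanks. I will also run skim milk, since weak producers can miss on casein.

Nobody has established how finely this separates strains, so the word "overproducer" waits for supernatant assays at our working pH and temperature.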